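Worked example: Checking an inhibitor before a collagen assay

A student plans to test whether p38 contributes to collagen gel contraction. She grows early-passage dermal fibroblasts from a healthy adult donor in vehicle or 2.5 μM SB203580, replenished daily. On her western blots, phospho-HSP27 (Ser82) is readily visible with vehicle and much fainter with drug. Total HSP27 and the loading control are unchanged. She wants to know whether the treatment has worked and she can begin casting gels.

These fibroblasts come from a healthy donor, and their phospho-HSP27 has fallen as expected. The ordinary interpretation applies: the drug is inhibiting the p38 pathway, and the student can proceed.

Difficulty with this marker arises in Rothmund–Thomson fibroblasts, where limited evidence shows that Ser82 phosphorylation can continue unabated although p38 is blocked. An effective treatment then looks like a failure. For such cells, inhibition is confirmed by blotting for total MK2 and seeing the upper, activated band of its doublet disappear. The student has no patient strain and no persistent signal to explain, so she has no need of that additional blot.

To document the result, she divides the phospho-HSP27 intensity by total HSP27 in each lane, using unsaturated exposures. She then expresses each treated ratio relative to its paired vehicle ratio and reports the values from independent cultures. A faint residual band is no reason to increase the concentration, since other kinases can contribute at this site. She casts the gels and keeps the same dose and daily schedule, with matched vehicle controls.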